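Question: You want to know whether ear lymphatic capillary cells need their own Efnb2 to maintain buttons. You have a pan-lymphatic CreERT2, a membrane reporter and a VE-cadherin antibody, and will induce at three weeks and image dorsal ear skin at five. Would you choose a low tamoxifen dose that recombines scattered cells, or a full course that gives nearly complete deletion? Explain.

Model answer: Complete deletion changes the cells under study and, at the same time, the vessels on which they rely for outflow. When a part and its support are altered together, a defect in the part can't be assigned to either. The full course would damage collectors, so disordered capillary buttons could appear whether or not capillaries need Efnb2, inviting an unfounded claim of cell autonomy.

This indirect route is real in juvenile ears. Efnb2 deletion that hits collectors and spares lymphatic capillaries still disorganizes buttons within two weeks in unchallenged mice, probably because flow suffers. A defect after pan-lymphatic deletion therefore leaves a local requirement possible but unproven.

Choose the low dose. Map recombination with the reporter, confirm that marked cells have lost Efnb2, and verify that collectors retain normal junctions, valves and tracer drainage, lowering the dose if they don't. Then compare button length, spacing and orientation among marked cells, unmarked cells and the capillaries of equally dosed control littermates. A local requirement should appear as defects that follow the marked cells while the collectors remain healthy.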